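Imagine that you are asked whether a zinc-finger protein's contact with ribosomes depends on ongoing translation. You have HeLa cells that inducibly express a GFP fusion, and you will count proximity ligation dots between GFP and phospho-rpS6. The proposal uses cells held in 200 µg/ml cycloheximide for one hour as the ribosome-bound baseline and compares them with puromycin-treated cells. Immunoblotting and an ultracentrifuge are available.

Make drug-free cells your baseline before doing anything else.

**1. What is wrong with the proposed baseline?**

A strong elongation block can remove the signal it is meant to hold. For the GFP-tagged RNA-binding protein SDOS in HeLa cells, this regimen sharply reduces dots with phospho-rpS6. Emetine and puromycin reduce the signal too. If your protein responds similarly, both proposed arms could be low, and you could overlook both the association and its response to puromycin. The pattern rests on that one protein, so test it for yours.

**2. How should the experiment be run?**

First, induce all cultures alike and reserve a set that receives no inhibitor. Include cells expressing GFP alone to establish background.

Second, if ribosomes need stabilizing, add an arm given 100 µg/ml cycloheximide for 15 minutes. This preserves the SDOS signal, although it is not known to improve it or to be the optimal condition.

Third, assign strong cycloheximide and puromycin to separate arms that probe dependence on translation.

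Finally, fix, stain and image everything identically, and compare each arm's dots per cell with the drug-free count.

**3. What would justify saying that a drug releases the protein?**

Fewer dots would not be enough, because the cause of the loss after stalling is unknown. The protein might leave, or either antibody's target might become less plentiful or harder to reach. Measure the fusion protein and phospho-rpS6 in every arm. Then run sucrose gradients to see whether the fusion leaves the ribosomal fractions. Departure after puromycin does not show departure after cycloheximide, so each needs its own gradient. An eIF2α phosphorylation blot flags stress but cannot replace these checks.

Report release only where the target measurements and gradient support it. For routine work, retain mild cycloheximide if it matches the drug-free signal, and omit it if the signal falls.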